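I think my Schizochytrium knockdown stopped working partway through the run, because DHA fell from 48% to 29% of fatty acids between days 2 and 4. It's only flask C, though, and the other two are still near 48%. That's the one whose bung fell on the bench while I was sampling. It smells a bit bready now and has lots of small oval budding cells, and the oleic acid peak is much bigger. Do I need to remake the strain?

No, flask C almost certainly picked up a yeast when the bung fell. Schizochytrium doesn't bud, and yeast explains both the bready smell and the extra oleic acid, which dilutes your DHA percentage.

1. Exclude C as contaminated and autoclave it. If you want confirmation for your records, first streak a little on YPD and look for creamy colonies of budding cells after two days at 30 °C.
2. Check the other two flasks under the microscope, and carry on if they're clean.
3. If you need three replicates, repeat from your frozen stock with the control alongside.

Next time, keep a few sterile, foil-wrapped bungs beside you when sampling, so you can replace a dropped one straight away.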